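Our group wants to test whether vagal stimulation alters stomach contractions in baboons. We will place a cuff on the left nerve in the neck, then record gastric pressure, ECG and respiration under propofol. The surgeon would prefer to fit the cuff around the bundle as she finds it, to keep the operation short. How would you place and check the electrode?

Have her identify and separate the sympathetic trunk first, opening a shared sheath only where the nerves have merged. In rhesus macaques, the left trunk usually adjoins the vagus and sometimes fuses with it, so an undissected bundle can contain both. Enclosing both may quicken the heart, though support for that is thin. Trunk-free cuffs in propofol-anesthetized rhesus slow breathing from about 1 mA during 30-second trains, barely affecting pulse. Baboons may differ in anatomy and response, so step the current up while watching respiration. Answer any rise in pulse by inspecting, reseating and retesting the cuff.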